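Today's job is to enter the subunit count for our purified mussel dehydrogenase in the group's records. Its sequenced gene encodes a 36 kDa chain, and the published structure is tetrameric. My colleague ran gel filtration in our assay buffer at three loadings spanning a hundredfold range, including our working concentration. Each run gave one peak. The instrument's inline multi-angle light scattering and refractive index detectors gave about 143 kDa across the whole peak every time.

I would distrust a neat four if it came from elution position, because a compact or dissociating hexamer can elute like a tetramer, and a single cysteine difference can make the published structure a poor guide. These masses, however, came from light scattering on our own protein, so shape has not biased them. An exchanging mixture should drift across the peak or between loadings, and this value stays put. I can simply divide: 143/36 is about four. I will record a tetramer, along with the variant, buffer, redox conditions and concentration range.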